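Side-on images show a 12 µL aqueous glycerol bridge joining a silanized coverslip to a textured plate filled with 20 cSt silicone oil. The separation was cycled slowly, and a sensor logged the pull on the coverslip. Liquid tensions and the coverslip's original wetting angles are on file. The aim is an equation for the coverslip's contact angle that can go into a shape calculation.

Begin with where the oil goes. It can cloak the bridge and collect at the coverslip, so the visible edge ends on a small oil ridge. Balancing horizontal tensions on that ridge gives

γ cos θ = γog cos θog − γod cos θod.

Here γ is the cloaked tension, measured by pendant drop, and θ is the apparent angle. The labels og and od mean oil–gas and oil–drop, with both angles taken through the oil.

Complete lubrication sets both oil angles to zero and therefore fixes θ. That suits the infused plate, which does nearly all the sliding. On a partly wetted coverslip, however, the ridge pins, the radius barely changes, and θ must follow the height. Expect a sloping loop without plateaus, about twice as wide in angle as the dry values suggest.

Consequently, measure θ at every height, estimate θog from oil on the coating, and solve

cos θod = (γog cos θog − γ cos θ)/γod.

Model ridges at both plates. Since measured angles are inputs, agreement cannot prove the ridge exists. Check with dyed oil and sessile drop cycles before and after oil contact.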